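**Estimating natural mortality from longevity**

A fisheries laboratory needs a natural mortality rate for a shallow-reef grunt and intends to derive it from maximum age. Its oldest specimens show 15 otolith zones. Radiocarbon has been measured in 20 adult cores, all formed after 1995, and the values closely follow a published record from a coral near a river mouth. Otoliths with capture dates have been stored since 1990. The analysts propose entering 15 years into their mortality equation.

The longevity figure rests on one coral colony that nobody has compared with local fish. It may have been chosen to record runoff, and a smooth trend does not make it representative. Although freshwater can lower Δ14C, a coral near a river can still read above fish, so the offset must be measured. For cores matching the coral:

Estimated age − true age ≈ −(coral Δ14C − local known-age Δ14C) / |slope|.

If the coral were 5‰ high on a decline of 2.3‰ annually, these fish would be nearer 17, and mortality would be overstated. Settle the ages as follows.

1. Establish that juveniles live in the water the reference will represent. Estuarine, deep or upwelling-influenced nurseries can deplete cores, and an unknown nursery leaves the test inconclusive.
2. Select 25 to 30 known-age samples from several sites across three decades. Use whole age-0 otoliths and archived adult edges, milled about 0.2 mm deep along the ridges beside the sulcus.
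3. Date each to the midpoint of its formation, regress Δ14C on date, and calculate 95% prediction intervals. If the material is from another species, check that known-age juvenile grunts fall inside them.
4. Compare this line with the coral in slope and level over shared years.
5. Use adult cores isolated by milling and cleaning a surrounding channel. Date each as capture year − zone count + spawning time as a year fraction + half the period sampled, in years.
6. Sum the squared core residuals from the otolith line, then repeat with ages shifted one, two and three years each way. A minimum at zero supports the counts, whereas a minimum after adding years indicates underageing.

Calculate mortality from the longevity this test supports. Where adjacent shifts nearly tie, carry both ages through the equation and report the range.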